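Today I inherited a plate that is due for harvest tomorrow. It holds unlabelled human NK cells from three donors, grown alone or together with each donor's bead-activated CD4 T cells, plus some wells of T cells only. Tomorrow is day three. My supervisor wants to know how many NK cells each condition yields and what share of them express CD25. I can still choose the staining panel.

A quick CD3−CD56+ analysis could understate the yield in the shared wells and probably miss part of the CD25 response. NK cells can collect CD3 while attached to activated T cells, sometimes a third or more of them, and these are likely to be the ones that got help. Requiring CD4 negativity could cost me more, since they may be CD4-dim too.

It is too late for a dye, so identity has to come from NK markers. I will stain for viability, CD56, NKp46, CD16, CD3, CD4 and CD25, pipetting in EDTA to part stuck cells. From tightly gated live singlets I will take CD56-positive cells with either NKp46 or CD16. CD56 alone would let in some activated T cells, and insisting on CD16 would lose some NK cells.

The CD3 versus CD4 plot comes at the end. I will keep everything negative or dim, using T cells in the same well to define bright. Every condition gets this gate, and for each donor I will also report 1 − (strict count/inclusive count).

This dye-free approach is not well validated, so I will check that my T-only wells leave the gate nearly empty.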